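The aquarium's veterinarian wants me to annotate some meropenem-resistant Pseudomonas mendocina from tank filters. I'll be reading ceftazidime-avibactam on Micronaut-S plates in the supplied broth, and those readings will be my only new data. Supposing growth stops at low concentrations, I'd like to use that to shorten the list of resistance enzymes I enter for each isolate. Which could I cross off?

I can't cross off metallo-β-lactamases, even though avibactam doesn't inhibit them. Among Enterobacterales and P. aeruginosa, some producers of the metallo-β-lactamase VIM look susceptible on Micronaut-S, and zinc supplementation uncovers resistance in most. If P. mendocina behaves likewise, which I can't assume either way, my shortcut would mislabel real producers.

So every isolate gets PCR for VIM, NDM and IMP. Because a detected gene can be broken, I'll test positives for meropenem destruction with and without the zinc chelator EDTA, and write my annotations from those two tests.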